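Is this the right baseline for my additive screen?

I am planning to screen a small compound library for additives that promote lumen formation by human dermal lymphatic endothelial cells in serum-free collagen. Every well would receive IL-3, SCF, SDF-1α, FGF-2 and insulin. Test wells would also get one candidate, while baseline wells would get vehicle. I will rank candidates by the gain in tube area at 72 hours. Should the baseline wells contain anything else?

No, your baseline suits the question.

With only those five factors, dermal lymphatic cells produce mostly cords and a few tubes that seem to break up. That is a problem for anyone who needs a working network, for instance to study its regression. They should supply forskolin, IBMX, SB239063 and tubacin from the first feed, which yields branched, open tubes within two to three days.

You, however, are searching for things that promote lumens, so poor tube formation is your intended starting point. Putting those drugs in every well would produce the very outcome you want your candidates to produce, leaving less room to see a hit.

Run it this way:

1. Make up Medium 199 with insulin-containing Reduced Serum Supplement II, FGF-2 (50 ng/mL), and IL-3, SCF and SDF-1α (40 ng/mL each). Divide it and add candidate or vehicle, matching the solvent concentration throughout.
2. Mix cells from passages 3–9 into 2.5 mg/mL collagen I at 2 million/mL. Dispense, and allow 30 minutes for gelling.
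3. Feed straight away, placing baseline wells on every plate.
4. Renew the medium at 48 hours, with each well receiving the same candidate or vehicle as before.
5. Fix at 72 hours, stain with toluidine blue, and measure tube area at the same preset positions in each well.
6. Stain replicate gels of your hits for CD31 and examine confocal cross-sections. A compound that merely thickens cords should not count as promoting lumens.

A few separate wells given 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin at both feeds make a handy positive control. For the baseline itself, go ahead with the five factors plus vehicle.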